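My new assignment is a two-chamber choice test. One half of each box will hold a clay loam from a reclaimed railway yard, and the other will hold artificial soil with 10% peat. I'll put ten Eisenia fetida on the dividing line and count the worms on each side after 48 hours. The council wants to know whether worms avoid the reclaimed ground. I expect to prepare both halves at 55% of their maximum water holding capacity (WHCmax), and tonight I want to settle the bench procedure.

A fine mineral soil will be touching a peaty one, and their pores are very different. At 55% of WHCmax the artificial half sits near pF 1.6 (−40 hPa), while the clay loam probably holds its water far more tightly. Worms leaving it might just be seeking water.

I want equal suction on both sides, which may take 65–80% in the clay loam. I'll pack triplicates as in the boxes, measure dry bulk density and retention over pF 0–2.5, and fit van Genuchten curves. Volumetric content at pF 1.6, multiplied by water density and divided by bulk density, gives water per gram of dry soil. I'll wet each half separately, subtracting what it already contains, then check worm-free boxes after two days and stay within 10% of target.

This moisture gives valid controls in reproduction tests, though it isn't shown to increase reproduction. Its effect on choice is something I must check, so I'll add boxes pairing clean clay loam at 55% with the same soil at pF 1.6. The main boxes get pF 1.6 on both sides.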